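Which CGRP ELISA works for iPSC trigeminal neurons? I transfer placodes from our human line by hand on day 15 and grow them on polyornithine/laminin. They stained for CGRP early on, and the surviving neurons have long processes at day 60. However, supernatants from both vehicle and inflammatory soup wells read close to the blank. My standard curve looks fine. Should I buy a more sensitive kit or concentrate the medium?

Your neurons have probably stopped making CGRP, so neither would help. Hand-picking leaves behind the surrounding flat cells, which seem to keep placodes peptidergic. Next time, dissociate the entire day-15 dish with Accutase and plate the mixture on Matrigel at 200,000 cells/cm², with 2 µM forskolin in your maturation medium. From day 55, soup should raise release severalfold over vehicle containing the same forskolin. Support for this is still slim, so verify it by co-staining your current and new mature cultures for CGRP and a neuronal marker.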